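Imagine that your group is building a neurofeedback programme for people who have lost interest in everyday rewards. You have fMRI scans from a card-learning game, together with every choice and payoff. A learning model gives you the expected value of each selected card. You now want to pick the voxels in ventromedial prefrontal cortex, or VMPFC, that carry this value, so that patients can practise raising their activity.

What would those patients actually be training? If you select voxels by their correlation with chosen value, you may be selecting for confidence. Good cards make people sure of their choices, and VMPFC activity rises with that sureness. Your files contain no measure of it, and accuracy will not do, because equally accurate choices can be made with different confidence.

So run the game again with one addition. After each choice, before the payoff, have players report their chance of having taken the better card, between 50% and 100%. Then fit this model to the cue response:

Activity = b0 + b1 × z(chosen value) + b2 × z(confidence).

Here z means standardised within player and run, which lets you compare b1 with b2. Leave the predictors unorthogonalised. In an independently defined VMPFC region, test each weight against zero and run a paired t-test between them.

Only if b1 holds up should you describe your target as carrying value beyond confidence. Both signals may coexist. And since asking for ratings might change the computation, the answer may not transfer to training sessions without them.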